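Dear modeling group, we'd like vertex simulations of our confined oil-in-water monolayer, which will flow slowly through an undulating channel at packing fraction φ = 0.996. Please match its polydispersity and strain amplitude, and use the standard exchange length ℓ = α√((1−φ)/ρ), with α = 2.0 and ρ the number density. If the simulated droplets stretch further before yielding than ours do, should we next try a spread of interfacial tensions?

Before adding an ingredient, we would examine the one input taken from an idealization: the point at which a contact gives way. Such rules presume steady motion right up to a geometric limit, which slow forcing cannot guarantee. When the real switch comes sooner, an extra parameter may absorb the error and be mistaken for a discovery.

Here you could end up reporting tension differences that don't exist. Your α assumes that junctions touch before an exchange, whereas contacts in these emulsions can collapse with about one junction width still flat, even without adhesion. The reason is unsettled, but late yielding is the expected symptom of that cutoff.

We would next scan α from 2 to about 4.7, expecting a match near twice the classical value. Going higher at your packing takes ℓ√ρ past 0.3, where the model becomes unreliable. Please send the yield elongation and equatorial packing fraction for each movie. Also measure junction center separation at the onset of rapid collapse, over many events and at different frame and shear rates, so that we can check our fitted ℓ independently.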